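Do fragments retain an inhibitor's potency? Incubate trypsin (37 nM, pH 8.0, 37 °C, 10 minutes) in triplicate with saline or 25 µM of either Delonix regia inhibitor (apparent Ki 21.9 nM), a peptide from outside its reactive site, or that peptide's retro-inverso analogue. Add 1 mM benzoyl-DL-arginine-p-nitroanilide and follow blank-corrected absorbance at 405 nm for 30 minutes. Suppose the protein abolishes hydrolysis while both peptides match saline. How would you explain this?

The shared concentration of 25 µM is the detail to examine, because short peptides usually bind much more weakly than a folded parent protein, and too low a dose could hide their activity. Here, however, 25 µM is about 1,100 times the parent's apparent Ki and nearly 700 times the trypsin concentration. The parent should leave only around 0.1% of the activity, which agrees with the complete loss of hydrolysis.

That excess leaves plenty of room to detect weaker binding. Using fractional activity ≈ 1/(1 + [I]/apparent Ki), a peptide 100 times weaker than the parent would still inhibit by about 90%, and one 1,000 times weaker would inhibit by about half. If the triplicates can resolve a 10% drop, matching saline implies an apparent Ki above roughly 200 µM, around 10,000 times weaker than the protein. Competition from the substrate could shift these estimates by about twofold. Binding weaker than that remains possible, but it would not amount to retaining the inhibitor's potency, so the dose is adequate for the question.

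The explanation is that the peptides lack the structure that inhibits trypsin. The intact protein presents a reactive-site loop that fits the enzyme's active site like a substrate, with the surrounding fold holding it in a tightly binding conformation. This blocks access for the chromogenic substrate, so no p-nitroaniline is released and the absorbance at 405 nm stays flat.

A peptide taken from elsewhere in the sequence contains neither that loop nor its supporting scaffold. Its retro-inverso analogue, made from D-amino acids in reverse order, approximately mimics the same side-chain arrangement and resists proteolysis, but it supplies none of the missing contacts. Trypsin therefore works at its normal rate with either one. Neither peptide retains the parent's potency against trypsin, as expected if inhibition depends on the reactive site.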